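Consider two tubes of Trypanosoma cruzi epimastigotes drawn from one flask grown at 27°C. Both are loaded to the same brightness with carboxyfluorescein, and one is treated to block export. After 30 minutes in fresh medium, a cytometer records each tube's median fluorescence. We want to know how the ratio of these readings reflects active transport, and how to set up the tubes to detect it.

Assuming first-order loss, fluorescence is F₀exp[−(k + l)t], where k represents pumping and l leakage. Blocking a fraction b of pumping gives treated/control = exp(bkt). When k is small, even complete inhibition gives a ratio near one. Warming probably raises k, so testing only at growth temperature can miss transport.

Therefore, assay at 37°C with a parallel 27°C arm, each with its own controls. Make b large using about 7.5 mM probenecid, 600 µM indomethacin, or 60 minutes' pretreatment with 40 mM azide without glucose. Check starting fluorescence and viability, since the derivation assumes equal loading and leakage.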